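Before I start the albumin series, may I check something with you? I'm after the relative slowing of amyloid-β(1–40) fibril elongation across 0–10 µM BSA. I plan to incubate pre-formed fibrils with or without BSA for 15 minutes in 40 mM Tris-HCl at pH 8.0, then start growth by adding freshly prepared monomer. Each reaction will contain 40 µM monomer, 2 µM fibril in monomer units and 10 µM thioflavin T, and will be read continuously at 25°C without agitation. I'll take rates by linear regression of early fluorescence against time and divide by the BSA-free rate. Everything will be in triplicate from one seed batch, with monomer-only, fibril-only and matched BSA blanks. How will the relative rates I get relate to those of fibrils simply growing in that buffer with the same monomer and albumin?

Your relative rates should be a good estimate of those for fibrils growing with the same monomer and albumin in dye-free buffer, within ordinary experimental scatter.

The thing I'd pause over is thioflavin T, since it binds the very fibrils whose growth you're measuring. Could it hinder monomer addition? It binds mainly in grooves along the fibril sides and exchanges rapidly, whereas elongation happens at the ends. It also has little affinity for disordered monomer, so 10 µM dye won't appreciably deplete your 40 µM supply. At this concentration I'd expect any effect on growth to be small.

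Then there's the fact that you're taking a ratio. Every reaction contains the same dye concentration, including the BSA-free reference. If the dye slowed elongation by, say, 10% throughout, that factor would cancel. To distort the curve, it would have to change substantially how albumin inhibits growth, for example by displacing it from the peptide or fibril ends. That is unlikely for a modest concentration of a weakly bound dye. Albumin does bind some thioflavin T, but weakly enough that most remains available at up to 10 µM BSA, and your matched blanks account for the added fluorescence.

The rest of the design suits an elongation measurement. With 5% seed, fresh monomer and no agitation, early growth should be dominated by addition to existing ends, and the monomer-only wells will show whether unseeded aggregation contributes in that window. One seed batch keeps the number of ends comparable, and early slopes are taken while monomer is still close to 40 µM.

So go ahead with the series as planned. Subtract the matched blanks, fit the early linear region and divide by the BSA-free slope. A value of 0.5 will mean that the fibrils elongate about half as fast at that albumin concentration.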